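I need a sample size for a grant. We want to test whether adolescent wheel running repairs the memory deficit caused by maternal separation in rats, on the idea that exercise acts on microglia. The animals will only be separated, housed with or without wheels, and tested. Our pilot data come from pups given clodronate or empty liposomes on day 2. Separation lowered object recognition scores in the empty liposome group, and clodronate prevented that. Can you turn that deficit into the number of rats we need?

First establish that your new rats will have a deficit to repair. The pilot measured separation in pups that also had anesthesia, an injection and liposomes, which can alter newborn microglia even when empty. Clodronate may have prevented damage that required this combination. Your uninjected runners could have a smaller deficit, or none. This possibility rests on limited evidence, and an established deficit in uninjected rats of matching sex and testing age would reduce it. Otherwise, budget for a first stage.

1. Assign separated and normally reared pups to no injection, saline, empty liposomes or clodronate. This matters most, because it supplies the right baseline and distinguishes procedure from vehicle.
2. Examine microglia a day after saline or empty liposomes at each injection age. Look for a shift either way in the percentage without branches, which average branching may conceal.
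3. Estimate separated minus normally reared scores by treatment and sex, then compare them through interaction contrasts with confidence intervals. Your rationale is supported if the three controls share a deficit that clodronate reduces. Impairment with empty liposomes alone suggests the vehicle contributes, while impairment in just the two injected controls suggests the procedure does.
4. Across any different injection ages, match anesthesia where you can and confirm that vehicle cohorts reproduce the effect.
5. Track microglial recovery and check depleted, unstressed rats, since harming them can also narrow the gap.

Then size the exercise experiment from the uninjected deficit. Let d be the improvement you expect from running, divided by the standard deviation. For 80% power at a two-sided 5% level, comparing separated runners with separated nonrunners takes about 16/d² rats per group, before allowing for litter and cage clustering. A deficit half as large needs four times as many.

In the grant, describe the pilot deficit as occurring after empty liposomes and possibly depending on them or their delivery.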